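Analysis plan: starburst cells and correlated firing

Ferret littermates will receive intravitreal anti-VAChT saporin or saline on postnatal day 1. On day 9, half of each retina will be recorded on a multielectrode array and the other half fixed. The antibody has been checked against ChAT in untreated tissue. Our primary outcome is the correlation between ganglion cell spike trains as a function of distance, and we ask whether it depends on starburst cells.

We will define the lesion across all layers before interpreting correlations. Selective staining does not guarantee selective killing, and inner retinal counts could miss horizontal cell depletion as severe as that of the target. Because evidence for this risk is narrow, we will measure it under our regimen.

Vertical sections at matched eccentricities will be stained for ChAT, calretinin and Brn3a, with DAPI providing thickness. A masked observer will score each class separately by morphology and depth. Calretinin-positive horizontal cells, at the outer margin of the inner nuclear layer, will never be pooled with labeled ganglion cells.

Each animal will contribute one density per class, in cells per millimeter. We will report 1 − (treated mean / control mean) with confidence intervals, alongside the starburst value. A nonsignificant difference will not count as sparing. Horizontal cell deficits will be rechecked with calbindin.

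If another class is substantially reduced, or horizontal cells cannot be scored, we will ascribe altered correlations to the treatment and declare the starburst contribution unresolved, pending an independent and more selective experiment.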